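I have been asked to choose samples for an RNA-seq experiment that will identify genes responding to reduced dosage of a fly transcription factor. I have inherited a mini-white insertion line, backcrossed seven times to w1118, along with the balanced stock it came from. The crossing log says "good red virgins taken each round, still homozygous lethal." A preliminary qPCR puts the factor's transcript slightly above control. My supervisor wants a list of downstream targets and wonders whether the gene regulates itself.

The normal course would be to accept red eyes plus lethality as proof of genotype and order libraries. Neither tells me where the transposon sits. A balancer can keep two insertions together, and backcrossing through females lets them part. If ours gives pale eyes, taking red virgins may have discarded it and kept another that is also lethal. My target list would then describe the wrong mutation.

The raised transcript adds to my doubt. A line lacking the intended allele need not look wild type, and can run roughly a third high. I should establish identity before invoking feedback.

First, I will run a junction PCR, pairing a transposon primer with one in the adjacent gene sequence. Beside it go a reaction inside the transposon and a genomic control, all on the inherited line, the balanced stock and w1118. An internal band without the junction band means the marker lies elsewhere, and I restart from the balanced stock.

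In any new crosses, I will inspect flies matched for age and sex at each generation. Every shade gets its own line, the palest included, and founders get genotyped after breeding. Junction-positive flies might still have both elements, so I will continue until carriers yield one pigmented shade and then genotype again.

Next comes qPCR on heterozygotes and their wild-type siblings. The real allele might lower the transcript by only a quarter. Since ΔΔCt = −log2(0.75), that is about 0.4 cycles, so I will plan around six biological replicates.

Only then will I sequence verified heterozygotes, their siblings and, as an extra control, any second-insertion line.

The evidence for this problem is narrow, and pale is not automatically right. Sorting by eye could also miss a closely linked or similarly coloured insertion, so I will request a copy-number assay before we pay for libraries.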